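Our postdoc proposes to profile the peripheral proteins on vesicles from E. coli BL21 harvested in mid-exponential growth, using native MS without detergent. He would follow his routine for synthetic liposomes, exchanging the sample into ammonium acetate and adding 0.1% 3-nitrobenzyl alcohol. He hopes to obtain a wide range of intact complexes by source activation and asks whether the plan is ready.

Use 5% (v/v) glycerol as the additive, with the vesicles at roughly 300 μg/mL protein in 500 mM ammonium acetate. His routine suits synthetic proteoliposomes, but copying it would pass over an additive already known to work on his material. Ordinary glycerol substantially widens the set of proteins detected from BL21 vesicles compared with buffer alone, and abundant peripheral proteins are well within reach using source activation. Nitrobenzyl alcohol might also work, but he does not need it for this goal. Approve the plan with glycerol in the final sample.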